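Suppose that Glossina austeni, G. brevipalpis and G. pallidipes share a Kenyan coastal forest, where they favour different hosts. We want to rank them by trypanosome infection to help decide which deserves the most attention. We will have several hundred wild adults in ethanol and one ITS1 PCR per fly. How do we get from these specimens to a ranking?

A positive can reflect infection or simply an infected meal. If a small fraction q of meals contain trypanosomes, meals come T days apart, and detection lasts d days, roughly qd/T of flies carry a meal's signal. Practical experience puts d at up to eight for abdomens and about one for heads. Taking T as three gives up to nearly 3q for whole flies, against q/3 for heads. Host preference can change q, so whole-fly rankings could partly reflect diet. Therefore extract each head with its proboscis, calculate positives over flies tested, and rank the species by parasite DNA detection.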